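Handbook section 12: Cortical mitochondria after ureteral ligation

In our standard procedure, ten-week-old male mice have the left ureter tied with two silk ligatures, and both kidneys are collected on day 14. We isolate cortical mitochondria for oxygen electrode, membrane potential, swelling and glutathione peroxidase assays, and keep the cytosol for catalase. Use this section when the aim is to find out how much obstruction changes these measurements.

The customary control is the animal's right kidney, but its mitochondria can also be substantially impaired by day 14. It handles extra filtration and shares the injured kidney's circulation. Subtracting one side from the other removes whatever happened to both:

Obstructed − right = (obstructed − sham) − (right − sham).

1. **Book time-matched sham operations with every cohort.** This matters most, because two impaired kidneys can look alike and only shams reveal the shared loss.
2. **Process all three kidney groups together at equal protein concentration.** Otherwise, handling and loading can imitate biological differences.
3. **Estimate all three contrasts with confidence intervals.** Pair kidneys from the same mouse. Call the right kidney normal only when its interval against sham excludes a meaningful difference, since nonsignificance may just reflect imprecision.
4. **Judge each assay separately.** Catalase and glutathione peroxidase may rise on the right alone, creating an apparent deficit on the left.
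5. **Run both pyruvate plus malate and succinate plus rotenone.** Succinate respiration can fall by about half while pyruvate respiration and steady membrane potential look normal.
6. **Record absolute absorbance at 520 nm and the calcium response, (initial − final)/initial.** Normalization conceals low starting values, and already swollen mitochondria may have little response left.
7. **Include EGTA and cyclosporin A controls, and compare recovery.** Trace calcium in buffer may trigger permeability transition, but purity also changes scattering. Similar recovery does not establish health.
8. **Match the claim to the design.** Without shams, report similar sides as no detected difference, with a bilateral effect unresolved until a new cohort includes concurrent shams. Pairing alone suffices for questions solely about asymmetry.

The supporting evidence is limited, so repeat these checks for any new strain, sex or duration. It does not establish equal damage on both sides, swelling in vivo or a mechanism.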